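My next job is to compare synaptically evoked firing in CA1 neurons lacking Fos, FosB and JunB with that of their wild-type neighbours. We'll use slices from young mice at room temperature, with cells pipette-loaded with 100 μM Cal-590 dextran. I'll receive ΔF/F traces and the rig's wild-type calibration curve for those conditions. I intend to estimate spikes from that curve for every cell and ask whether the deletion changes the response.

One curve is appropriate as long as a spike produces a similar signal in both groups. The case where that fails is a comparison of Fos-GFP-high and Fos-GFP-low cells in slices after induction, where the marked cells have smaller peaks for equal spike counts.

My groups are defined by deletion of the three genes. Under exactly the conditions we're using, those knockout cells and wild-type cells give similar signals per spike. The age, temperature, dye and loading method all fit, so I have no reason to build a second curve or apply a correction factor.

I'll use the same baseline window, quality criteria and detection settings throughout, and keep the estimates within the range that the curve covers. I'll also stay blind to genotype while processing, and account for cells coming from the same mouse in the statistics. The methods section will say that spike counts were estimated from fluorescence.

I'm going ahead with the existing curve for both genotypes and comparing estimated spikes per stimulus.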